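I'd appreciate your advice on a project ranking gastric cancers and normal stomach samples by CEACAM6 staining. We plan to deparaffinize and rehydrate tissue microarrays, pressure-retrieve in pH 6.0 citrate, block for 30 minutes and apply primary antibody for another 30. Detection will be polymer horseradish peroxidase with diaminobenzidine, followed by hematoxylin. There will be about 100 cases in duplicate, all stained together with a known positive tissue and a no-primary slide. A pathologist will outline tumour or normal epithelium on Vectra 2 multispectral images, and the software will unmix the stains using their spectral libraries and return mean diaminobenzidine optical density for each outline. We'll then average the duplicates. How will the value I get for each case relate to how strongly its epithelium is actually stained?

My first question is whether the software could report something other than the brown a pathologist sees. Cancers often have more crowded nuclei than normal mucosa, so hematoxylin leaking into the diaminobenzidine channel would not cancel between groups. However, the spectra are well separated, and leakage would have to rival real staining differences to reorder cases. With suitable libraries it should be small, and the no-primary slide will show that floor.

I also wonder about very dark cores. Diaminobenzidine scatters light and departs from linearity when heavily deposited, so strong cases are compressed more than weak ones, even in a shared staining run. That could blur the order among the darkest few, but it would hardly put a strong case below a moderate one.

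Then I consider what else lies inside each outline. Normal glands and tumours differ in lumen, mucin and intervening stroma, all of which can dilute a mean. Having a pathologist outline the epithelium removes most of that difference, and what remains should usually be modest beside the range from negative to strongly positive. I would look back at diffuse or signet-ring cases, where tight outlining is hardest.

So I expect your values to rise with actual epithelial staining and agree well in rank with expert scoring. Each combines intensity and the fraction of area stained, rather like an H-score, so patchy strong staining can tie with uniform moderate staining. The plan suits your ranking, although twice the optical density need not mean twice the CEACAM6.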